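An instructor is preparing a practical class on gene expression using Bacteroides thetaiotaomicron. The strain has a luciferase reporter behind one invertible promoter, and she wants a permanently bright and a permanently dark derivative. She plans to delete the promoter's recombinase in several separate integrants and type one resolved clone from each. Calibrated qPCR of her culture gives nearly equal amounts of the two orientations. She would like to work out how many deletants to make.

Make six independent deletants and type them as planned. The number follows from how each clone gets its orientation.

A promoter flips until its cell loses the recombinase, after which all descendants inherit the last state. Each independent deletant is thus one draw from the parent population. If a fraction p is ON, all n clones are ON with probability p^n, and all are OFF with probability (1 − p)^n. Therefore:

P(both states recovered) = 1 − p^n − (1 − p)^n.

Were p near 0.01, reaching 95% would take about 300 clones. Such a skew would justify reintroducing the recombinase on a replicating plasmid, letting the promoter flip, and curing the plasmid. Her qPCR gives p near 0.5, however, so neither state is scarce and the extra cloning gains nothing.

The expression reduces to 1 − 2 × 0.5^n, which first exceeds 95% at n = 6, where it is about 97%. She should restreak both types, verify the deletion and switch sequence, and check that orientation and light output hold after passage.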